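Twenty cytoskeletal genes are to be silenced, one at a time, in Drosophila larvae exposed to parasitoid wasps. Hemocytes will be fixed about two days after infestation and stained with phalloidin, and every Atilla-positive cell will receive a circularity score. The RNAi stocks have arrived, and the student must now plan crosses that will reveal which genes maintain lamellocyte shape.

Circularity, 4π × area / perimeter², shifts only once a necessary protein runs low. RNAi removes message, while existing protein must decay. Two days is short, so expression should begin early and stay strong. That points to Tep4-Gal4, a prohemocyte driver that also exceeds the late-starting atilla-Gal4 in lamellocytes. The timing benefit is inferred, so confirm by antibody that lamellocytes lose the target while surrounding plasmatocytes keep it.

A positive control must likewise remove something this shape requires. Choose frl, Rac2 or Cdc42, because lamellocytes depleted of WAVE or Arp2/3 still look ordinary.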